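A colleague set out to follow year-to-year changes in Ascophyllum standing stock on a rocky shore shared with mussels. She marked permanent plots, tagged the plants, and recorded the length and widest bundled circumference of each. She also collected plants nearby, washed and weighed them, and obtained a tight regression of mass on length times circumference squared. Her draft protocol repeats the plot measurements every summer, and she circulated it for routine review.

A trend produced this way could report mussel settlement as seaweed growth, and the mussels' later disappearance as dieback. Animals caught among the shoots widen the bundle, and squaring turns a girth excess of one tenth into a mass excess of about one fifth. Removing them is no remedy, because shoots fastened by byssus tear when separated, so the survey would itself reduce the stock. A regression on washed plants cannot expose either fault.

The essential revision is to move the circumference measurement down to 2–3 cm above the holdfast, where it can be taken with the canopy still tangled. She should redo the baseline now, while the series is young.

In the revised protocol, shoots sharing a holdfast count as one plant. She should tally plants under 2 cm, measure holdfast-to-tip length for all others, and add basal circumference around all shoots for those exceeding 10 cm. Fouling should be recorded at every visit. The tape must sit at the same height and tightness each time, since a 10% error here can also shift mass by around 20%.

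She then needs a new calibration from some 200 off-plot plants, measured by these rules before being collected, cleaned and weighed. The model is ln(mass) = a + b ln(length × basal circumference), checked against versions with circumference squared and with length only. Plants of 2–10 cm take a separate log-length model, and sites should be pooled only after their slopes are compared. Exponentiated predictions, multiplied by exp(half the residual variance), are summed and divided by plot area.

The fit will be poorer, and conclusions should rest mainly on whole plots. Duplicate readings will show repeatability, and neighbouring harvested quadrats will give a rough check on totals. The size of the mussel effect is not established, but she could gauge it by taping fouled off-plot plants before and after cleaning.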